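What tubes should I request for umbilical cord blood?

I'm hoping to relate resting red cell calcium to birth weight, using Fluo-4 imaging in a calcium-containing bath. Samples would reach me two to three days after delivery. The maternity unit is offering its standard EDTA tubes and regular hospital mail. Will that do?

Ask for citrate-phosphate-dextrose-adenine (CPDA) and 4°C transport, and image by 72 hours. With healthy adult blood, EDTA or heparin at room temperature inflates resting Fluo-4 fluorescence within three days, although that doesn't prove calcium rose. Cord cells may do likewise, but outcomes differ even between labs using adult blood. Check by imaging several cord samples at delivery and again after storage, keeping staining and settings fixed. You can't redraw a cord, so session differences weaken this comparison. Go with cold CPDA if signal and hemolysis barely change. Otherwise, image straight after delivery.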